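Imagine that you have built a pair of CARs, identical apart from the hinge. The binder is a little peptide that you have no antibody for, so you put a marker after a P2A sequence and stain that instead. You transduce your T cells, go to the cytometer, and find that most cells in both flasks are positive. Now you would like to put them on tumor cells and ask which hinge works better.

Most of you would match the marker percentages and start. But which protein did you measure? The marker can be abundant while the CAR is almost missing, and that can happen in only one of your flasks. You would announce an inferior hinge when there was hardly any receptor to test. We don't know why or how often this occurs, so you check your own constructs first.

Around day five, lyse cells from both flasks and from an untransduced control, run equal protein on a reducing gel, and blot for the cytoplasmic part of CD3ζ. All T cells give you a band near 16 kilodaltons. The additional, heavier band is your CAR. Divide its unsaturated signal by the loading control, then by the marker-positive fraction. That roughly measures total receptor per transduced cell, though it cannot show surface display.

If the values are similar, now you may match percentages. If they are far apart, your comparison is confounded. And if one band is nearly gone, adding cells won't help. Sequence the plasmid, retest without the marker, and compare both hinges in a format where both are expressed.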